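Hold a doubtful part of a model still, and the adjustable parts will shift to cover its mistakes. Biologists estimating growth sometimes accept a quickly assembled cell genealogy and adjust only its division times. The resulting rate can be much too fast, possibly because wrongly grouped cells push divisions earlier. An untested assumption then masquerades as a finding about speed.

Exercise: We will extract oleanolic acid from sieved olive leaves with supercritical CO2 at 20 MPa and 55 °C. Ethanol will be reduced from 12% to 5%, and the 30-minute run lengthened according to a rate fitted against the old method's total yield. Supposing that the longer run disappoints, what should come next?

Solution: The old total is accepted on trust, as the genealogy was, and again a rate covers for it. Here the distortion would run the other way: an overstated total makes extraction seem slow, inviting yet another extension.

Less modifier can lower the final yield attainable, leaving little for time to recover. Evidence across plants is mixed, and some weaker extractions nearly catch up, so examine olive leaf directly. Gather timed fractions at both ethanol levels for an hour or more, plot cumulative yield per gram against solvent per gram, and fit independent plateaus. Extend the run if the 5% curve's own late gains warrant it. If it flattens low, vary ethanol and temperature together to find a higher plateau, and stop each run once it levels off.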